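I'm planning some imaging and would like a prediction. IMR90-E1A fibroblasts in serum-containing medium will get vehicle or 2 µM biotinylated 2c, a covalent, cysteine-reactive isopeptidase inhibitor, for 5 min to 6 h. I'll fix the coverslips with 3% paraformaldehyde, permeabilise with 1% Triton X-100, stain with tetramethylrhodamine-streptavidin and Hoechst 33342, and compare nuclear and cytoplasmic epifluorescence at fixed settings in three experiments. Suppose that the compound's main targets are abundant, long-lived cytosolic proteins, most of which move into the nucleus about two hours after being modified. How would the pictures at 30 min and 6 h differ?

I first wonder whether the probe lasts. Assuming 10% serum, I have roughly 10 to 20 µM albumin thiol against 2 µM probe, so free probe could fall early. That would dim the labelling and make it more like a pulse, leaving nearly all adducts older than two hours by the end. With steady labelling instead, about two-thirds would be that old. Either way, long-lived targets put much of the label into a nucleus occupying perhaps a fifth of the cell's volume.

Could I be seeing something other than adducts? Mitochondrial biotin enzymes and streptavidin sticking will contribute, but both appear in the vehicle wells and neither should migrate to the nucleus over time. Capturing just 0.1% of the probe from 1 mL into roughly 0.2 µL of cells gives about 10 µM adduct, which should show above that background. Unreacted probe should largely wash out in 1% Triton.

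At 30 min, I therefore expect mainly cytoplasmic fluorescence with comparatively dark nuclei. At 6 h, I expect clear nuclear enrichment overlapping Hoechst, a higher nuclear-to-cytoplasmic ratio and probably more total signal. Some cytoplasmic staining will remain from recently modified proteins, targets that never move and endogenous biotin.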